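An analyst extracting drugs from plasma into detergent naturally assumes that whatever remains after pouring off the water is extract. With plenty of salt, however, a second watery layer can lie underneath and inflate the volume. Define a product as a remainder, and you credit it with everything else left there.

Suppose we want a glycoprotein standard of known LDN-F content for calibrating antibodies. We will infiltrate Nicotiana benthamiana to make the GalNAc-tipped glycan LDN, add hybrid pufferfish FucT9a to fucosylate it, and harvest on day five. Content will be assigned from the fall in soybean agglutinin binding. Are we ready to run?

We too have defined a remainder. The lectin, like decanting, accounts for just one unwanted component, exposed GalNAc. Our hidden layer consists of branches with no GalNAc, which escape it just as LDN-F does. The standard's label would therefore promise too much.

In these plants, FucT9a can abolish binding while making limited LDN-F and substantial fucosylated terminal GlcNAc. We cannot draw that off with a syringe, so change to schistosome FucTD or FucTE, which also suppress binding but give mostly LDN-F. Then release the glycans with PNGase A, digest away unfucosylated branches, and assign approximate shares by mass spectrometry, counting separately the side product 203 Da below LDN-F.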